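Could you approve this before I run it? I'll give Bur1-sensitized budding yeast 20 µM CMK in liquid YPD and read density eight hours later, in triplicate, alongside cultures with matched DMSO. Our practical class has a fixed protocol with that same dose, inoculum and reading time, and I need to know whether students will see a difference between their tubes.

You might worry about solvent toxicity, but your matched DMSO covers it. What catches my eye is the lone reading long after treatment, since cells that recover can mask a strong early response.

With CMK in liquid, recovery can set in within a cell cycle, probably through new kinase and loss of free drug. Labs report mixed results, so someone validating a strain should check with dilute spots on 10 µM CMK agar and a 15-minute substrate blot.

That masking misleads only if you infer the early response from the late reading. You are asking about the late reading itself, and any recovery in your tubes belongs in the answer, because the students' tubes will have it too. Run it as written, with one dose and one reading at eight hours, and report whether the densities differ under the class protocol.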